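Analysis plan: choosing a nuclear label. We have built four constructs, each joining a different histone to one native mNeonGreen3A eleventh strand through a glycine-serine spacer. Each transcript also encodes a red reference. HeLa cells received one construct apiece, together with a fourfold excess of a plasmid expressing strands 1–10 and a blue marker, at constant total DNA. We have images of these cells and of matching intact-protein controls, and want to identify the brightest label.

The native strand becomes a problem when it is repeated within one chain, where neighboring copies probably stick together and add little signal. Each construct here carries just one copy, which should approach the intact protein's brightness, so we will use the tags unchanged. We will segment nuclei, subtract background, and retain blue-positive cells. For each histone, brightness will be the median green-to-red ratio, reported alongside its intact-protein control. We will select the brightest fusion that shows normal chromatin localization without aggregates in highly expressing cells.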